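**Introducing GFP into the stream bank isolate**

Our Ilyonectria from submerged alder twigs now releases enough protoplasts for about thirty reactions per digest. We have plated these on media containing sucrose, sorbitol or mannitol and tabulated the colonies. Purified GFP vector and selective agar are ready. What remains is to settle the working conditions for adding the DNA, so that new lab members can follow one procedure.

Regeneration counts do not predict which sugar will give transformants. The leader on plates can almost abolish transformation when used in the buffer and PEG, so choose those solutions separately.

1. Treat mannitol as the favourite. In this genus it can be tens of times more productive than sorbitol or sucrose, and sometimes it alone succeeds.
2. Per 100 mL of buffer, use 20 g sugar, 5 mL of 1 M Tris-HCl (pH 8.0) and 0.735 g CaCl₂·2H₂O. Make one bottle for each sugar. Warm the mannitol and inspect it before use, since it sits close to crystallising.
3. Dissolve PEG4000 in every buffer at 20%, 40% and 60%. Expect 40% to work best, but test all pairings, because changing one factor at a time can miss the productive one.
4. Run three reactions per pairing with identical protoplast numbers, DNA and agar, so that differences reflect the solutions.
5. Adopt the pairing with the most transformants, even if it lacks mannitol, as few isolates have been examined.
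6. After six subcultures, compare PCR and fluorescence with the wild type to exclude escapes and unstable lines.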